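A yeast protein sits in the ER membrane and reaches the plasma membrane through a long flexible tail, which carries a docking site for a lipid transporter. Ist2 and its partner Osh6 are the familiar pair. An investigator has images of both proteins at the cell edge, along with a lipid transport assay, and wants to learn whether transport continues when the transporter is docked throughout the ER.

Measured transport depends on both the amount of functional tether and its position. Deleting an anchor therefore tests position only if the protein stays healthy. Ist2 lacking residues 878–946 can mislocalize and apparently aggregate, while a substitute plasma membrane anchor rescues it, so its tail seems to need both ends held. It follows that relocation should omit that tail. Try grafting residues 704–761, with a spacer, onto a well-behaved ER protein. The graft is untested and findings vary between labs, so confirm a nuclear ring and Osh6 recruitment before measuring transport.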